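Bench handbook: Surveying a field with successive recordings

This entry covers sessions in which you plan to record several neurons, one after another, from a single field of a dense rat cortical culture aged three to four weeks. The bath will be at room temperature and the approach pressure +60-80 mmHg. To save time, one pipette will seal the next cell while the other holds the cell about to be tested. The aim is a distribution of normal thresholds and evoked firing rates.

Each pressurized approach and indentation mechanically sends a calcium plateau into about a third of neighboring neurons, briefly raising their excitability.

1. Release pressure, seal with weak suction and start a timer, because recovery takes minutes.
2. Discard injured cells and premature break-ins, because damage compromises recordings.
3. Restart the timer at every nearby seal, because cells already held are exposed too.
4. Keep waiting even when input resistance is steady, because it misses this disturbance.
5. Test the held cell at 10 minutes, when threshold and evoked firing are back near baseline.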